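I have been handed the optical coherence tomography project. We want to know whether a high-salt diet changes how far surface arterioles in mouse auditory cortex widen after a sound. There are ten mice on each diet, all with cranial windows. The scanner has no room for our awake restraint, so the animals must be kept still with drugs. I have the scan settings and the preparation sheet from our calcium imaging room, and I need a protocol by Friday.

The usual move would be to borrow the calcium room's chlorprothixene sedation, but that drug can nearly abolish evoked arteriolar dilation while wide-field calcium looks normal. The vessel itself stops responding, so a different scanner will not help me. Both diets could look flat, and I would wrongly call salt harmless.

I will induce briefly and hold every mouse at about 1% isoflurane, with no chlorprothixene even as premedication. Dilation should come later but be preserved or enlarged. I will avoid exceeding roughly 1.5%, where blunting is reported.

Once resting diameter settles, I will play 2 seconds of 80 dB white noise, using anaesthetised pilot traces to choose trial spacing and the peak window. For size-matched vessels, I will calculate 100 × (peak − baseline) / baseline from trial-averaged diameters.

The evidence is thin and labs disagree, so I must first see that normal-diet mice dilate well beyond their fluctuations in silent trials. My conclusion will apply to anaesthetised animals, since isoflurane also alters coupling.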